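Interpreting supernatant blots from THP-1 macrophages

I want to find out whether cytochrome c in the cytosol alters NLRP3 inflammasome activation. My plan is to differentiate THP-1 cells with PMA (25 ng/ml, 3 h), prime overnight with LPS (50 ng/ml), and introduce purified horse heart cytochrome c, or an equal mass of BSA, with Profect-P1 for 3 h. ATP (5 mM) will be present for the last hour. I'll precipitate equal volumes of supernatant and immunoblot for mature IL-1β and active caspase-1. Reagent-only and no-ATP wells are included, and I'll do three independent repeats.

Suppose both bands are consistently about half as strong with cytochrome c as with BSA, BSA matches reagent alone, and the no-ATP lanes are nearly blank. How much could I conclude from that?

I start with what the controls settle. BSA matching reagent alone suggests that protein delivery is not itself suppressive, and the nearly blank no-ATP lanes show that release depends on ATP. Since priming precedes delivery by a night, a large difference in priming also seems unlikely.

My main concern is that horse cytochrome c can activate Apaf-1, and hence caspases 9 and 3, which BSA cannot do. Could apoptosis account for the weaker bands? Simple cell loss would require about half the responding cells to be disabled within the two hours before ATP or the hour with it. That is a lot for LPS-primed macrophages, which have strong survival signalling, so I doubt that it is the whole explanation. Subtler effects are possible, though, because caspase-3 can inactivate gasdermin D before cells look dead. The no-ATP lanes do not exclude this, since apoptosis need not release either protein. It would still be an effect of cytosolic cytochrome c, but an indirect one.

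I also notice that supernatant bands combine processing with release. Both could halve if cleaved proteins stayed inside the cells. The fall in caspase-1 alongside IL-1β argues against something peculiar to IL-1β, and reduced activation is the simpler reading, but matching lysates would distinguish it from retention.

I would conclude that delivered cytochrome c reduces ATP-triggered release of active caspase-1 and mature IL-1β by roughly half, consistent with dampened NLRP3 activation. I would not yet claim that it acts directly on NLRP3, spares other inflammasomes or works independently of apoptosis. To go further, I would blot lysates for precursors, cleaved products and cleaved caspase-3, check viability just before ATP, and count ASC specks. Suppression that persists after Apaf-1 depletion would be good evidence against the apoptotic route. I would avoid z-VAD for that test because it also inhibits caspase-1.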